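Dear student,

A bright ring around a dark centre looks like proof of a hollow object. Yet clumps of huntingtin protein that appear as rings with one antibody can be filled by another. The first antibody's site is probably less available inside, although nobody knows the molecular reason.

The wider point is that a stain shows only the sites it can reach. With that in mind, consider your project.

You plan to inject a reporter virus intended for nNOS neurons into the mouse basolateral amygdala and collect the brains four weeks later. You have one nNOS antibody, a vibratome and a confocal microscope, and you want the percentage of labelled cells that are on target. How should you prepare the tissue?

Your percentage also hangs on a single antibody, so a covered site would be scored as an absent protein. A dark soma would be your dark centre. In hippocampus, routine 4% paraformaldehyde hides nNOS, probably by masking it. If the amygdala behaves similarly, which needs checking, you would blame the virus for cells that it had targeted correctly.

The huntingtin problem calls for a second antibody, but here you can change the treatment suspected of causing the trouble. Make the fixative weaker as well as briefer. Immerse fresh blocks in 1% paraformaldehyde at 4°C, piloting one, two and four hours, and choose the shortest that preserves morphology and reporter throughout. Support the soft tissue in agarose for cutting. Stain separate 4% tissue alongside, and favour 1% if overlap rises.

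Don't assume that principal neurons are negative controls, since light fixation reveals nNOS in hippocampal pyramidal cells. Finally, examine the processes, which may stain without the soma, and give your somatic percentage as a lower bound.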